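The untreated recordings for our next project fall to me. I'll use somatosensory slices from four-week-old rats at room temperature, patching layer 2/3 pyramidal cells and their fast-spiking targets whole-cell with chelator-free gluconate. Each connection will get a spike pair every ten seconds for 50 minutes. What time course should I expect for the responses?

Even these untreated cells will have something foreign inside them, and a measuring tool lodged in a living system can change how it runs. Strong expression of a slow calcium indicator can make mouse dentate neurons so excitable that the animal has seizures. My equivalent would be pipette solution changing transmitter release. That appears to happen in layer 5A, where presynaptic dialysis nearly doubles responses over 20–30 minutes and lowers failures and paired-pulse ratio.

But the connection has to be sensitive to dialysis, and mine is in layer 2/3. Those inputs to fast-spiking cells are known to hold steady in this very preparation, at this temperature and with this kind of solution.

I expect sweep-to-sweep scatter around a flat mean. I'll take the baseline as soon as the pair is established, apply the ordinary access resistance criterion, and normalise the rest of the recording to those opening minutes.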